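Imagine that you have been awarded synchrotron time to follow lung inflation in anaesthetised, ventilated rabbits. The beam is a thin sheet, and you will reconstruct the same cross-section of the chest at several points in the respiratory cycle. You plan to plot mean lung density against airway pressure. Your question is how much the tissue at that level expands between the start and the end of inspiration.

Now, ask yourselves whether the lung in your last image is the lung that was in your first. If tissue slides towards the tail, you finish by measuring something that began nearer the head. Any difference between those pieces gets counted as inflation.

We have a reason to ask. In ventilated pigs on contrast-enhanced dynamic CT, lung halfway between carina and diaphragm grows denser headward, which probably makes the inspiratory fall look too small. Not every lab gets that result, and your rabbits need their own measurement.

So, in a few animals, image your plane and one neighbour on each side during ventilation, scaling the thickness to a rabbit. Acquire them together if the beam permits, and otherwise match the breath phase. Keep your usual contrast and segmentation, compare mean densities by phase and injury group, and watch an airway fork for movement.

A level profile means little motion bias, and lighter lung headward may overstate the fall. Publish the unadjusted change in your plane, calling it probably conservative only if denser tissue lies headward and moves tailward.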